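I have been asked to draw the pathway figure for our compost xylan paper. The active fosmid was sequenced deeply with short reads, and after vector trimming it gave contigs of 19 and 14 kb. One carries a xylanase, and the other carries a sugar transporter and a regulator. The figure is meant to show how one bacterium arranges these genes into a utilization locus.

Drawing one locus requires linkage that I have not established. The circle could run vector, first insert, vector, second insert, with assembly collapsing the identical backbones and trimming hiding the evidence. The ordinary 33 kb total proves nothing, since adding two 7.5 kb backbones gives 48 kb, which lambda still packages. I will get long reads from a restreaked clone, assemble with the vector retained, require reads across every entire backbone into both flanks, and confirm by digestion. Meanwhile, I will draw two separate fragments, possibly from different organisms.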